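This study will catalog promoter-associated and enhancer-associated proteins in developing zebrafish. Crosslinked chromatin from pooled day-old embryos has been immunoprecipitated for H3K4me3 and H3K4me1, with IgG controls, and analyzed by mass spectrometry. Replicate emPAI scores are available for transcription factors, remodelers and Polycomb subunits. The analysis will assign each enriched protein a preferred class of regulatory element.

A quick classification by the higher score could wrongly place PRC2 at enhancers. Recovery reflects marks throughout a protein's occupied chromatin, and Polycomb spreads around weak promoters where both marks can be similarly sparse. We therefore anticipate near ties, which replication cannot resolve.

We will report H3K4me3/H3K4me1 with every call, designate all PRC1 and PRC2 orthologs unreliable in advance, and interpret their enhancer calls as possible repressed-promoter binding. Because this expectation comes only from mouse stem cells, we will check both marks across full Polycomb domains and their flanks using stage-matched ChIP-seq.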